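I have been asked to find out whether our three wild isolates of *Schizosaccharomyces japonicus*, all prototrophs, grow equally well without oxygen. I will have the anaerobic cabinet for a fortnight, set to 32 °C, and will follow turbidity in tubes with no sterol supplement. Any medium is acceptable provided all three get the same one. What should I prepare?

The natural first move is to put everything in Edinburgh Minimal Medium (EMM). That could work, since this species can grow about as fast without oxygen as with it in EMM at 37 °C, with no sterols supplied. But for unexplained reasons, anaerobic EMM succeeds in some labs and fails in others. A clear tube could make me write off a capable isolate.

So I need a rehearsal at 32 °C, in EMM and in yeast extract with supplements (YES). Aerobic overnights will seed anaerobic precultures in matching, oxygen-purged medium. When those finish exponential growth, I'll inoculate replicate tubes and judge only these, because a few initial divisions prove nothing.

I also need EMM tubes in air, and live *S. pombe* passaged in both media in the cabinet. Continued *S. pombe* growth means checking for oxygen and repeating. If my isolates fail beyond anaerobic EMM, I'll examine strains, media and cabinet.

If EMM sustains all three, I'll keep it. If failures are confined to anaerobic EMM, precultures included, I'll compare all three in YES.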